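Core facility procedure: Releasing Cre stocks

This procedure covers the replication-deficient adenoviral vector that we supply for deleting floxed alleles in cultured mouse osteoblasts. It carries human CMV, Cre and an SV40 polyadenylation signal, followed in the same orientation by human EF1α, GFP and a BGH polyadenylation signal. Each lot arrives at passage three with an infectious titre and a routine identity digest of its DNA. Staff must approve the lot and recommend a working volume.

Dosing by titre is standard, but it misses gene loss when tandem CMV promoters, even human and simian ones, recombine during growth. This vector pairs CMV with unrelated EF1α, so ordinary release applies.

1. Confirm that the supplied digest matches the map, as this establishes identity for any lot.

2. Calculate volume as cell number times desired infectious units per cell, divided by titre. Titre is a suitable guide because no related promoters flank Cre.

3. Release the lot with a suggested pilot dilution series, since uptake varies between cultures.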